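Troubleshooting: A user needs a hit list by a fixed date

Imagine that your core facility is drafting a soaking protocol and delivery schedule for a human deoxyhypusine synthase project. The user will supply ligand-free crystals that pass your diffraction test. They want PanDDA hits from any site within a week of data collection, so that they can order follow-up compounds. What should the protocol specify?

Specify crystals grown with NAD. Apo crystals of this enzyme pass a diffraction test, yet their disordered NAD-binding loops are the main source of false events that swamp PanDDA, leaving no dependable list to order from. Co-crystallization orders the loops and makes the results interpretable, which is worth the loss of the NAD pocket. Ask the user to add 5 mM NAD to 20 mg/mL protein and set drops 1:1 with mother liquor. Schedule the fragment soaks from the date those co-crystals will be ready.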